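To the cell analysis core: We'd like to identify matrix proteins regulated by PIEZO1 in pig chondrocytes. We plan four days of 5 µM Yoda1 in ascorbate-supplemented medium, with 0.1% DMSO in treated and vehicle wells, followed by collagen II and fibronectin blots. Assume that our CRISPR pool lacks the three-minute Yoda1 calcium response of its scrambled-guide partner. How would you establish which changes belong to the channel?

Reply: Four days in solvent might raise eyebrows, but your matched DMSO covers that. Our concern is that the evidence for specificity spans minutes, while the treatment spans days. A compound left on cells may find other ways to act, which a brief recording cannot reveal.

If your calcium trace were allowed to vouch for both blots, any collagen or fibronectin change arising by another route would be credited to PIEZO1, exaggerating its control of the matrix.

In human and mouse cells, Yoda1's slow effects often disappear with PIEZO1 loss, even at four days. They can also partly survive when the calcium response is gone, although evidence for that is limited and labs disagree. For pig chondrocytes it is only a suspicion, which we would test protein by protein.

Please send lysates from knockout and scrambled cells treated side by side at several doses, each with four-day vehicle, from at least three independent experiments. Confirm calcium loss at each passage, up to the top dose, and check that ATP still gives a signal.

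For each protein, we'll divide the knockout's log fold change by the control's and report the uncertainty. Zero means full dependence and one means none, provided that controls respond strongly. Claim only the portion that deletion removes. If something remains, send validated null clones before describing it as off-target, since functional cells in the pool could also explain it.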